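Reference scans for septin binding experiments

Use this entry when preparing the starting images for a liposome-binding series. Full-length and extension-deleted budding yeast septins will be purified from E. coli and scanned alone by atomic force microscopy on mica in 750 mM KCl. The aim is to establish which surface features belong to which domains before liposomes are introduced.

The tip records protein and anything purified with it. Under these conditions, at least one yeast septin complex bears dots along one side with no lipid added. Bacterial lipid is the leading explanation.

1. Log dots lost on truncation as extension-dependent, because bound material would be lost too.
2. Extract matched amounts of dotted and undotted constructs in chloroform and methanol, because purification does not guarantee a lipid-free reference.
3. Also extract a sample spiked with no more lipid than the dots could contain, given their size and count. This tests sensitivity.
4. Run thin-layer chromatography with a buffer blank and phospholipid and detergent standards, so that spots can be attributed. Enrichment in the dotted construct is suggestive only.
5. If either substance appears, try an on-resin CHAPS wash, dialyse, and rescan with and without lipid. Dots that leave and then return implicate lipid. Confirm complex integrity, as the wash has no track record here.
6. If neither appears but the spike does, skip washing and file the scans as protein-only references.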